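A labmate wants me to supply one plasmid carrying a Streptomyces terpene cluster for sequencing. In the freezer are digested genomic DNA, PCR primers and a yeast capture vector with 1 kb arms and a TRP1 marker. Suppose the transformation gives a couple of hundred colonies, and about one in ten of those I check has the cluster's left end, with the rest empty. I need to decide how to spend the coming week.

Empty vector makes me think about rebuilding. With certain Streptomyces clusters, plain long arms give so much of it that correct clones are scarce or absent. That is when I would put a whole ADH1 promoter–URA3 cassette between the 1 kb arms, cut between promoter and gene, and use 5-FOA to kill cells whose vector merely recloses.

Here, though, the request is for one plasmid, and at that frequency I would already have candidates in hand. Long arms alone are enough for some clusters. Raising the share of correct colonies would cost another assembly and transformation without changing what I deliver, and I would still have to screen, since counter-selection leaves some background.

So I will streak out the left-end positives and run PCR for the middle and the right end as well. If the first few are incomplete, there are plenty more colonies to pick. I am keeping the present vector and sending the first clone with all three products for plasmid recovery and sequencing.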